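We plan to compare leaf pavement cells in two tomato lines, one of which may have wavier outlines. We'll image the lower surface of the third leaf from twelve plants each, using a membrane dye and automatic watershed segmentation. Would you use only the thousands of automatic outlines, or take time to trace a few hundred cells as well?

Those thousands include only what your method can collect, and whatever resists collection is often distinctive. Washing immune cells from lungs can make a very damaging fibre seem mild, possibly because congested regions release few cells.

In Arabidopsis, PaCeQuant appears to miss large, deeply lobed cells, so a more-lobed genotype can resemble wild type. For your tomato pipeline that is only a suspicion, but it could hide the difference you want.

I would trace. Hide the line names, draw a diagonal on every field, and outline each complete, focused cell it touches, about 100 per line per replicate. Then see which of these the software missed or split. If failures depend on shape, or the methods give different effects, report the traced area, circularity and solidity.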